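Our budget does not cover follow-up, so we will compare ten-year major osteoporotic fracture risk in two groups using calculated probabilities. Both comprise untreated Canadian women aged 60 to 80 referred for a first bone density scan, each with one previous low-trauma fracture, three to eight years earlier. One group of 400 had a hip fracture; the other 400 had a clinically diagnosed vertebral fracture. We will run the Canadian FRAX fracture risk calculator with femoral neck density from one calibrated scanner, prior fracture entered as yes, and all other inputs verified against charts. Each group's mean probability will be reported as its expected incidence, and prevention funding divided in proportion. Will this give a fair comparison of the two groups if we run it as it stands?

A fair comparison requires the calculated probabilities to track true incidence equally well in both groups. The Canadian model suits the population, the women are untreated, and one calibrated scanner and verified inputs remove the main sources of measurement error. Differences in age and femoral neck density are legitimate contributors to risk that FRAX includes. The sharp excess risk just after a fracture is also of limited concern, since all these fractures occurred at least three years ago.

The remaining issue is the feature that defines the groups. FRAX records prior fracture as yes or no, so two otherwise identical women receive the same probability whether they broke a hip or a vertebra. Any difference between the group means will come entirely from the other inputs. The calculation therefore assumes that fracture site carries no further information.

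That assumption is unsafe. A clinical vertebral fracture strongly predicts further vertebral fractures, which count toward major osteoporotic fracture, and it signals spinal fragility that femoral neck density captures only partly. A generic prior-fracture adjustment is likely to understate that risk. Hip fracture also carries substantial risk, but there is no reason for the two errors to be equal. More of the hip group's fragility may already be reflected in its femoral neck density. In addition, FRAX allows for competing death without knowing the fracture site, so any persisting difference in mortality is missed.

The likely result is understatement of the vertebral group's risk relative to the hip group's, although these data cannot establish by how much. Having 400 women per group narrows the confidence intervals without reducing this bias, and proportional funding passes it straight into the budget. For illustration, equal scores would split funding 50:50, whereas a true risk ratio of 1.3 would warrant about 57:43.

The plan should not run as it stands. Report the means as FRAX scores that ignore fracture site, rather than as expected incidences, and make the funding split provisional, based on an explicit range of site-specific risk adjustments, which requires no follow-up.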